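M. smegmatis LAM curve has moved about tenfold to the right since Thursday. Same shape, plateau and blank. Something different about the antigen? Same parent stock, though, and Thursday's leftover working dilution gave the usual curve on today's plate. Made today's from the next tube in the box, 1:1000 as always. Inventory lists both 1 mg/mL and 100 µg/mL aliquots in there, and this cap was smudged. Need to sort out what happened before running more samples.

You almost certainly picked up a 100 µg/mL aliquot. At 1:1000, that gives 0.1 µg/mL instead of 1 µg/mL, matching the tenfold shift. Thursday's dilution working on today's plate clears the plate and detection reagents.

To confirm, run the suspect tube at 1:100 beside a clearly labeled 1 mg/mL aliquot at 1:1000. If the curves overlap, relabel the tube and carry on. If they don't, discard it and use the verified aliquot.

Any samples read against today's curve as a standard will come out about tenfold too high, so recalculate once confirmed, or rerun them. Store the two concentrations in separate boxes with solvent-resistant labels.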